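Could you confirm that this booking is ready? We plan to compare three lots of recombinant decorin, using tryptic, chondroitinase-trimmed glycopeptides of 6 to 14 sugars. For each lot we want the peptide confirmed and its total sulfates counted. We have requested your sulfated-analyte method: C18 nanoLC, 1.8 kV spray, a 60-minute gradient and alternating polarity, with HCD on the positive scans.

I would change one setting. That method protects a fragile group throughout the measurement, without asking at which stage it breaks. A bond that fails under deliberate activation can survive milder handling, probably because it receives much less energy there. Guarding the mild stage then costs something and buys little.

Here the harsh stage is HCD, the mild one is nanospray, and the guard is the negative scans. They take cycle time from weak precursors, so a scarce glycoform could be missed in one lot and mistaken for a manufacturing difference.

Book positive mode only. Sulfate loss is extensive in HCD but appears limited in a gentle source, so one run can give the peptide from fragments and the sulfate total from the intact precursor. We will collect MS1 at 120,000 resolution and HCD at 30% and 40% energy. Since the evidence comes from one setup, we will also overlay precursors 79.9568 Da apart and look for roughly one sulfate per GalNAc near the linker. If lighter forms exactly track heavier ones and counts run low, we will soften the source and report the existing counts as minimums.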